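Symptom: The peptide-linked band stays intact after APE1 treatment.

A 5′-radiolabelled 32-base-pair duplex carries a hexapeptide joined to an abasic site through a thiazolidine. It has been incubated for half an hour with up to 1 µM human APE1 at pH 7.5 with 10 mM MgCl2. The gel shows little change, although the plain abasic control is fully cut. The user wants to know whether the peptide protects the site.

Recording protection now would probably be a false negative, because high magnesium suppresses incision of this adduct even with micromolar enzyme. Repeat at 0.1 mM MgCl2 and pH 6.8, allowing for any EDTA in your stocks. Lowering magnesium matters most. About 20 nM APE1 should saturate the reaction, which is slow, so follow adduct loss for at least 40 minutes at 30°C beside an enzyme-free control. Confirm with a 3′ label: a fragment retaining the peptide runs behind the plain abasic product. Report resistance only if both buffers fail with excess enzyme and long incubation.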